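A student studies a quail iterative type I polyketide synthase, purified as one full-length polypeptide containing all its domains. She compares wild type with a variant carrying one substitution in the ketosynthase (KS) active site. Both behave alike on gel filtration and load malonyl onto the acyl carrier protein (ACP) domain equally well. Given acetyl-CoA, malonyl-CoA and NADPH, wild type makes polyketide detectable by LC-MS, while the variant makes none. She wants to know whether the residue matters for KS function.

**Question 1. When can a well-loaded carrier make an active KS look inactive, and does that apply here?**

It can happen when the ACP has been excised and must meet the KS as a separate protein. In that design, a free-standing carrier such as *E. coli* holo-ACP belongs in the first assay. Her ACP remains attached within the complete synthase, and the wild-type product shows that this arrangement works. She has no need of a substitute carrier.

**Question 2. How should she read the missing product?**

She should take the ordinary reading, which is that the substitution impairs KS function. Equal loading argues against a defect in malonyl supply, and similar gel filtration argues against gross misassembly.

**Question 3. How should she finish the comparison?**

She should repeat it with independent preparations at equal enzyme concentrations, include a no-enzyme blank, and report the variant as below her measured detection limit. To locate the affected step, she can test whether its KS still accepts an acetyl primer. Normal priming would place the defect later in the condensation cycle.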